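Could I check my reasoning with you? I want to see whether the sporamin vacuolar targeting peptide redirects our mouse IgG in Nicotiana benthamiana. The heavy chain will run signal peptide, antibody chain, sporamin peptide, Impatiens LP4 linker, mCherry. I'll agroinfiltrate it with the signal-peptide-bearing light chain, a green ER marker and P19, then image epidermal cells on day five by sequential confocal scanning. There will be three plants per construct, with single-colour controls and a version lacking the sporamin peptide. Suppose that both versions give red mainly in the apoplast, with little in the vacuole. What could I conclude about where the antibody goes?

I first need to ask whether the red protein is still attached to the antibody when I image it. Stray plant proteases can clip fusions, although that alone might leave plenty intact. Here, however, the construct contains a dedicated cleavage site. LP4 comes from the Impatiens antimicrobial peptide precursor, where it is cut to release separate peptides, and it is used in plants to make separate proteins from one secretory polyprotein. I would expect extensive cleavage during secretory transit or on arrival.

The order of the parts then matters. Cutting LP4 leaves the sporamin peptide on the heavy chain and releases mCherry with no sorting signal. That mCherry is already inside the secretory pathway, so its default destination is the apoplast. If cleavage precedes sorting, both constructs will give apoplastic red even when the sporamin peptide sends the antibody to the vacuole perfectly well. If cleavage came only after secretion, the image could reflect failed targeting, but I cannot tell these cases apart by microscopy, and none of the controls tests the linkage.

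Could vacuolar red simply be hard to see? Dilution in the large vacuole does dim it, but mCherry tolerates acid well, so quenching is a much weaker concern than cleavage.

I could therefore conclude only that mCherry is secreted, most likely as the free protein. The antibody's location would remain unknown, and the sporamin peptide may well have worked. I would blot for mCherry and heavy chain, expecting free tag near 27 kDa and heavy chain near 50 kDa instead of a fusion near 80 kDa. Then I would compare IgG in apoplastic wash fluid and isolated vacuoles for both constructs. For imaging, I would rebuild it as heavy chain, non-cleavable linker, mCherry, sporamin peptide, and confirm that it stays intact.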